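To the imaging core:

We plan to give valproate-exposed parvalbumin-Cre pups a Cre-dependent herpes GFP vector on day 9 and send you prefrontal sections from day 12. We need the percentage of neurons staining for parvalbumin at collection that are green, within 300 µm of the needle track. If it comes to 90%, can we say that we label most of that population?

Reply: Selecting by a marker that treatment suppresses usually leaves out the most altered cells. Receptor probes likewise miss some impaired T cells in tumours, probably because their receptors are too sparse or weak. In your model, neurons that have just lost parvalbumin can keep Cre and be labelled, so mapping every accessible cell would take a Cre stain at the injection age.

Your question, however, concerns only neurons that still stain at collection. Those that lost the marker enter neither numerator nor denominator, green or not. We'll divide double-positive cells by all parvalbumin-positive cells in your zone, and 90% would support your statement.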